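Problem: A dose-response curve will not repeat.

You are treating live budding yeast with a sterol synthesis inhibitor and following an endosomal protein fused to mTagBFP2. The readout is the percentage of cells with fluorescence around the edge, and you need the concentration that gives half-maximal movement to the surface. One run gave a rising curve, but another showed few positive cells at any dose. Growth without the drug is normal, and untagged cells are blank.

Most people first make fresh inhibitor and average more runs. That cannot help if the readout itself is false. Many mTagBFP2 fusions in budding yeast show spurious plasma membrane signal that appears in one experiment and vanishes in another. Blank untagged cells, normal growth and overlap with a membrane marker are all compatible with this, and retagging the opposite end keeps the same fluorophore. Establish that the protein moves before fitting anything.

1. Exchange mTagBFP2 for GFP without altering the promoter, linker, terminus or copy number. This is the essential step.
2. Examine both strains in the same sessions, with vehicle and inhibitor, on at least three separate days. Tabulate edge-positive cells by day, since pooling hides the fluctuation. An unrelated blue fusion is a helpful addition, but a clean result from it does not acquit yours.
3. If the GFP fusion also moves with treatment reproducibly, use it for the dose series. If edges light up only with mTagBFP2, record a probable tag artifact and report no half-maximal concentration. While the test is pending, describe the edge signal as unverified and infer no transport.
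4. Check the internal puncta, which are often still usable. Image them with markers for endosomes and other punctate organelles, in three replicates of about 30 cells each. Score puncta as colocalized when they lie in one z-section and overlap by over half their area.
5. Calculate colocalized puncta over total puncta in both channels. If one is brighter, use whichever has fewer puncta. Aim for above 44% with the expected organelle and below roughly 5% with the rest, treating early endosomes and late Golgi as a single compartment.

Knowledge of this artifact is limited to one laboratory's qualitative observations in log-phase cells at 30 °C. Its cause is unknown, and a given edge signal may be real. In future strains, keep mTagBFP2 for internal reference markers whose surface signal you can ignore.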